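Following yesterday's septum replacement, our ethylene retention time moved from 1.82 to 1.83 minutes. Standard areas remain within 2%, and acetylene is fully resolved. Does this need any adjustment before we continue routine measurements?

No adjustment is needed, so carry on with your measurements. A shift of 0.01 minutes is only 0.6 seconds, or about 0.5%, which is ordinary after a septum change and can come from manual injection timing or rounding alone. With standard areas within 2% and acetylene fully resolved, both quantification and peak identification are sound, and your existing calibration still applies.

Note the replacement and new retention time in the instrument log, and run your usual ethylene standard at the start and end of each batch. Resist tightening the septum nut to recover the old time, since overtightening encourages coring and shortens septum life. A leak check would only be worthwhile if retention began drifting steadily or standard areas fell outside your normal limits.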